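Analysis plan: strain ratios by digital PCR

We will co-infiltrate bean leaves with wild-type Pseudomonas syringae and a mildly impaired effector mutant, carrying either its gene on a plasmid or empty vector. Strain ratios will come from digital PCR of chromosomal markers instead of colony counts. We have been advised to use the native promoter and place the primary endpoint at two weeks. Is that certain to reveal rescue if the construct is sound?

No. The mutant's defect can fade unaided by then, leaving nothing to distinguish. It remains the right default, because plasmid rescue of subtle effector mutants in bean lags behind the defect, with none at day 4 and much or all by day 14. Changing the counting instrument does not remove that lag.

We will therefore keep the native promoter and calculate competitive indices as output ratios over input ratios. Day 4 will document the defect. Rescue will be declared if the complemented day 14 index significantly exceeds the empty-vector index.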